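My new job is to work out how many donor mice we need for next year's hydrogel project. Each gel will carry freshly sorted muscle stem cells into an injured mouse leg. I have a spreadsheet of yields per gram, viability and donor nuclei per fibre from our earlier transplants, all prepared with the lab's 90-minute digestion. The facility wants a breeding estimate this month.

The usual calculation divides the cells required by the historical yield per mouse, but both figures reflect damage done during isolation. Digestion turns on p38 and JNK, so fewer stem cells survive and the survivors graft less well. I could end up breeding animals to cover an avoidable loss.

I will fix the preparation first. SB202190 at 10 µM and SP600125 at 2.5 µM go into every solution through to the sorter's collection tube, except that harvest and wash buffers get a tenth as much. Digestion becomes two 20-minute rounds at 37 °C. Cells freed in the first round go straight into ice-cold buffer with both drugs, while the remaining tissue gets fresh enzymes.

I should not assume a particular gain, because the engraftment evidence is limited and the benefit of shorter digestion alone is untested for grafts. A pilot alongside DMSO-only preparations will give me viable yield and the dose needed per gel. Donors required will then equal gels multiplied by cells per gel, divided by the new yield per mouse.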